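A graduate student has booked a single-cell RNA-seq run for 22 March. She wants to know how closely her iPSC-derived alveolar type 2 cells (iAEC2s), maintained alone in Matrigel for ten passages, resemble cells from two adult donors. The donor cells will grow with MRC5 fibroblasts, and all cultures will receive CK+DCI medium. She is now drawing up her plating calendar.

**Should both populations receive fibroblasts?**
No. Primary cells need them here, but within a week MRC5 cells lower SFTPC in iAEC2s and turn some into KRT17-positive transitional cells. Sharing feeders would understate the resemblance.

**When should she plate each?**
She should seed primary cocultures on 1 March and feeder-free iAEC2s on 15 March. They need roughly 21 and seven days, respectively, to reach similar confluence.

**What should she verify beforehand?**
Because the evidence is limited, she should pilot growth rates and measure SFTPC and KRT17 after a week with and without fibroblasts.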